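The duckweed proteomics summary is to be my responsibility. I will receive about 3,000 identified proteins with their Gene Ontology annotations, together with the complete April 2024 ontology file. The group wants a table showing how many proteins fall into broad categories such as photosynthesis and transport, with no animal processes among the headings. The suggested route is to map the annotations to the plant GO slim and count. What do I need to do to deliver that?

Keeping animal headings out of a plant table reminds me of a problem with this release. Deleting the terms barred from green plants, plus everything below them, also deletes some curated plant annotations. Arabidopsis root genes annotated to epidermal cell fate specification lose that annotation, since the term lies beneath epidermis development, which is barred. If I were cutting branches, I would first compare the terms to be cut with curated plant annotations and review any they shared.

But my route has no cutting in it. The plant slim is a short list of broad terms, and mapping to it means climbing from each annotation through the complete ontology until I reach terms on that list. An annotation beneath a barred term can still climb to its broad ancestors. The headings suit plants because of how the list was chosen. I give up fine detail, which the group hasn't asked for anyway.

These are my steps.

1. I'll load the complete April 2024 ontology and the matching plant slim.
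2. I'll read in the protein annotations, setting aside NOT statements as usual, since they say that a protein lacks a function.
3. I'll map each annotation upward to the slim through "is a" and "part of" links.
4. I'll count each protein once per category, however many of its annotations lead there.
5. I'll tabulate biological process, molecular function and cellular component separately, and state how many proteins have no annotation.
6. I'll give the release in the legend and explain that a protein can belong to several categories, so percentages need not total 100.

Nothing here calls for a comparison against the barred terms. I'll run the standard mapping and send the table.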